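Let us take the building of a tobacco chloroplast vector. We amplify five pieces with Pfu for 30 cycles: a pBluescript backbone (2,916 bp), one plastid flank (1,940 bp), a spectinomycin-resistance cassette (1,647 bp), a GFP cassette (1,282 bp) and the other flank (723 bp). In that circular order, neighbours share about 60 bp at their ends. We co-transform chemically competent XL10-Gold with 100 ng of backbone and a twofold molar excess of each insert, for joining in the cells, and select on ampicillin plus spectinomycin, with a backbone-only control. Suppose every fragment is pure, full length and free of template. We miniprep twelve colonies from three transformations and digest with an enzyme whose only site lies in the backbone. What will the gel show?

I'll start with the size of the intended circle. The five pieces total 8,508 bp, and each of the five junctions merges a shared stretch of about 60 bp, leaving about 8,208 bp.

Can XL10-Gold join them despite being recA-deficient? Yes, because E. coli can join homologous ends without RecA, through exonuclease resection and annealing, and 60 bp is ample. Getting five fragments into one cell and joining them all is inefficient, so I expect modest colony numbers. That limits how many colonies appear without making the survivors likely to be wrong.

Could an incomplete plasmid survive? Double selection requires the backbone and the spectinomycin cassette, but neither flank nor GFP. Omitting a piece, however, leaves ends with no designed homology. To dominate, those illegitimate joins would have to outcompete perfect 60 bp overlaps, which is unlikely with pure, full-length fragments supplied in excess. Template carryover is excluded, and a reclosed backbone would die on spectinomycin. Long repeated promoters or terminators could offer a shortcut, but none is specified. An occasional deletion is possible, giving roughly 7.0 kb without GFP or 7.5 kb without the short flank.

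I also wonder about multimers from joining in the cell. They could complicate an uncut lane, but a tandem multimer has one restriction site per repeat, so complete digestion gives the same unit-length band as a monomer.

I expect most, and quite possibly all twelve, digests to show a single linear band at about 8.2 kb, with the backbone-only control giving essentially no colonies. That would support assembly of all five pieces, although I would sequence the chosen clone for PCR errors that a gel cannot reveal.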